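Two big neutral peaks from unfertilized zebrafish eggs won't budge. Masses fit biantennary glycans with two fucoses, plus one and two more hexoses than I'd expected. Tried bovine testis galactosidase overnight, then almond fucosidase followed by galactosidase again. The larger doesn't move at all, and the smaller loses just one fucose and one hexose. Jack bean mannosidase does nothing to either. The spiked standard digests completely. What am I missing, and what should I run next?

My best bet is an extra beta1-4 galactose capping the galactose of a Lewis x antenna, a motif known from zebrafish eggs and embryos. The larger glycan would have both arms capped and the smaller just one. This cap resists the testis enzyme despite having the advertised linkage, and it also shields the fucose from alpha1-3,4 fucosidase. Only the smaller glycan's ordinary Lewis x arm would digest, losing exactly one fucose and one hexose.

I'd run these next on separate aliquots:

- Try Streptococcus pneumoniae beta1-4 galactosidase overnight at 37 °C and about pH 6, using a generous dose. It may cleave the cap, but test it on a known Galbeta1-4Gal glycan before trusting a negative result. Loss of two hexoses from the larger and one from the smaller would support the caps. Follow with almond fucosidase and then galactosidase again, which should bring both to the same agalactosylated biantennary product.
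- Run coffee bean alpha-galactosidase in parallel, with a positive control. An alpha-linked cap is less likely, but would give the same masses and resistance.
- Get MS/MS on both peaks, ideally permethylated. Look for an antenna fragment containing two hexoses, one HexNAc and one fucose, and check whether any fucose sits on the core. Use sodium adducts, because fucose can migrate in protonated ions.

If neither enzyme works, remove the fucose chemically and repeat the digests, since it may be hindering access. The usual treatment is 48% aqueous HF at 4 °C for about 48 hours, which needs an HF-trained lab. Methylation analysis is the other fallback: 4-substituted galactose would locate the cap, although you'd still need an enzyme or NMR to establish alpha or beta.

Collect the two peaks separately if you can, and keep the smaller one's digestion product. It should carry a single capped arm, making it your simplest test substrate. Your standard shows that the enzymes work on ordinary antennae, so longer incubations with the same ones are unlikely to help. It doesn't test for the cap, so record these peaks as resistant and unresolved for now.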